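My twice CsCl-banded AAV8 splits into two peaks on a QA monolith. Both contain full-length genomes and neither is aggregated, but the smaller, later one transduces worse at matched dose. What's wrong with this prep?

My best bet is capsids with their VP1 N-terminus (VP1u) exposed. This adds negative surface charge but barely changes density, so CsCl wouldn't remove them. Whether exposure itself or accompanying deamidation lowers potency is uncertain.

- To check, probe intact particles from both peaks with a VP1u antibody such as A1, using heated capsids (60°C, 15 minutes) as a positive control.
- Deamidation alone can also delay elution. Compare both peaks by LC-MS peptide mapping, using a short digest near neutral pH to limit artificial deamidation.
- DNA stuck to the capsid is less likely but quicker to test. If Benzonase shifts the late peak forward, strengthen your nuclease step.
- If none fits, check by CE-SDS for low VP1, which also reduces infectivity.

For now, pool the main peak and retiter it. Next time, use 10 mM MgCl2 in both buffers to keep the peaks apart, harvest earlier, minimize warm or alkaline holds, and store aliquots at −80°C. Collect QA fractions straight into neutralizing buffer, because high running pH promotes deamidation.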